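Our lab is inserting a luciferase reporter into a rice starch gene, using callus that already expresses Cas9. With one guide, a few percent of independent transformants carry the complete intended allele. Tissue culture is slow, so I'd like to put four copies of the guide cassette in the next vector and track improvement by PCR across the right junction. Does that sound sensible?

Stay with one cassette for now. Once a guide delivers efficient knock-in, more copies may bring no extra cutting and can reduce precise insertions severalfold, even as junction PCR looks just as good. They are better kept for targets where single guides do poorly. Judge each vector by the fraction of transformants giving the correct full-length allele with primers outside both homology arms. The evidence is thin, comes from Arabidopsis and is not consistent across labs, so check it in rice by running both vectors in parallel before switching.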